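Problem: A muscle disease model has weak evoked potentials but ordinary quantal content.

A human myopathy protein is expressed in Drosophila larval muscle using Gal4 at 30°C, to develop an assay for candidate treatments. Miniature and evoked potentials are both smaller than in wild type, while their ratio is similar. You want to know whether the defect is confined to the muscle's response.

Possible cause: This pattern arises when quanta shrink and the nerve fails to release more of them. In warm-reared larvae, the driver alone can reduce quantal size by upwards of a third, which is normally offset by roughly 50% more release. If your protein prevents that increase, quantal content looks deceptively normal.

Remedy: Raise heterozygous driver-only larvae alongside the model and wild type. Compute quantal content for every junction as mean evoked amplitude over mean miniature amplitude. Measure the driver's departure from wild type, since it has been characterised in few stocks. Then test the model against the driver, without also requiring a difference from wild type. Matching minis with lower quantal content suggest lost compensation or reduced baseline release. Check transgene-only larvae against wild type for leak.

Confirmation: Heat and impaired receptors together can disable compensation without any specific action of your protein on homeostasis. Repeat at 25°C, verify that the protein is still expressed, and show that a comparable receptor impairment is compensated there before building the assay around this phenotype.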